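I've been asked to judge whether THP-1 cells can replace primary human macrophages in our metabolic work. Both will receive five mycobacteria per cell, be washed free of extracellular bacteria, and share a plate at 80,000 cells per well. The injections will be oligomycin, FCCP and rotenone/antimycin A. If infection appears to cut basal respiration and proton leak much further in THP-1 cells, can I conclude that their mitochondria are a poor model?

Most people would ask about the bacteria's own respiration, but after washing, the few hundred thousand at most that we added should use little oxygen beside the macrophages.

I'm more concerned about correcting the start of a trace with a number taken from its end. That treats the background as a fixed property of the sample, although the assay itself may alter it. Two samples that merely react differently to being assayed can then seem to have differed from the outset.

Here the number is oxygen consumption after FCCP and rotenone/antimycin A. At our infection level it can increase, sometimes to more than baseline, which makes basal respiration and leak negative. The source is probably an oxidative burst, though that hasn't been directly tested. I can't assume that the increase is equal in our two cell types. Whichever has more will look more suppressed, and I might reject a useful line for something unrelated to its resting mitochondria.

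The comparison needs non-mitochondrial rates measured without any FCCP exposure. Two cell types, infected and uninfected, make four conditions, and I'll give each six standard wells plus six that get vehicle instead of FCCP on the same schedule. From the latter I'll average the lowest normalized readings after the final injection, producing four separate backgrounds. I'll subtract each from its own condition's last baseline for basal respiration and oligomycin minimum for leak, and compare the cell types on those values.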